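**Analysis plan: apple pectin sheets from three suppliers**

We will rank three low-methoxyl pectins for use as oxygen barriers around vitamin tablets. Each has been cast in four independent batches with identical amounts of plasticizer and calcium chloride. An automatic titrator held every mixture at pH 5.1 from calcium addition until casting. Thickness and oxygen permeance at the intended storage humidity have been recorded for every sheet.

**Suitability of the recipe.** Calcium chloride can handicap a film when it drives the casting pH toward 3.5, leaving about half of pectin's carboxyl groups unavailable for crosslinking. Equimolar calcium acetate or propionate is then preferable. Here the titrator prevented that drop. Estimated ionization is 1/(1 + 10^(3.5 − 5.1)), or about 98%, so the chloride sheets will be analyzed as made.

**Procedure.**

1. We will convert each permeance to permeability by multiplying it by the sheet's thickness.
2. We will average log permeability within each batch, treating batches as the replicates.
3. We will compare suppliers by one-way analysis of variance, inspect the residuals, and report pairwise ratios with Tukey-adjusted 95% confidence intervals.
4. We will recommend the supplier with the lowest permeability, or report that the ranking is unresolved if the relevant intervals include one.

**Scope.** Evidence about salt effects is inconsistent between laboratories, and the role of pH has not been isolated. Anyone applying the ranking to another formulation should verify it with their own sheets. The present analysis requires no recasting.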